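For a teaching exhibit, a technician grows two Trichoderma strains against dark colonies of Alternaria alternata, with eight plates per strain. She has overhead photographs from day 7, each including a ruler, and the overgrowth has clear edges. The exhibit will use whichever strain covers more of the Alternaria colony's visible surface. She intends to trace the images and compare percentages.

Photographs of paired fungi record surface area, while leaving out thickness and anything underneath.

Question 1. When does that omission cause trouble?

It matters when coverage stands in for the amount of colonization. Trichoderma may pack more mycelium into one area or invade along the agar below its host. Comparing amounts then calls for harvesting the whole host colony and counting Trichoderma DNA copies by absolute qPCR with specific primers.

Question 2. Does it affect the technician's choice?

It does not, because the exhibit's criterion is visible surface covered. Her photographs measure that directly, and buried growth would not alter the answer. Extracting DNA would destroy the cultures to measure something she does not need.

Question 3. How should she analyze the images?

She should proceed as intended. For each plate, she calculates 100 × overgrown area/total Alternaria colony area. Treating plates as replicates, she estimates the difference between strain means with a confidence interval and picks the strain with greater coverage. If the difference is negligible, either will serve.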